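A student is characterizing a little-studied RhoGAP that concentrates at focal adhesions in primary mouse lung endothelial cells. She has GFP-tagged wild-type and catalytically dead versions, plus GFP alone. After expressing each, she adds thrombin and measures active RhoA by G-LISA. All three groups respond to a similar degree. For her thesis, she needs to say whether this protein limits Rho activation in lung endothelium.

A cell's total active RhoA can stay high while one pool is strongly suppressed. DLC1 can have this effect at the basal membrane of primary endothelial cells.

**Question 1. Can she conclude that her protein does nothing to Rho?**

No. Lysis mixes basal Rho with all the rest, so local inhibition could go unseen. Pull-downs can miss DLC1 in this way. G-LISA and whole-cell FRET probably share the weakness, although that is an inference. She can check by running her bulk assay, with a total RhoA blot, beside a basal measurement.

**Question 2. How should she make that measurement?**

She should use total internal reflection fluorescence (TIRF) imaging of dT-2xrGBD. This probe gathers wherever endogenous Rho is active but does not brighten, so isolating the bottom of the cell is what reveals the response.

She first coexpresses it with each construct, at the lowest level giving a clear control response, and seeds matched cell numbers on fibronectin-coated glass. With focus lock and one fixed angle, she collects an image every 10 seconds through a 3-minute baseline and 12 minutes of thrombin treatment.

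For each cell she calculates F(t)/F0, the background-subtracted mean footprint intensity divided by its baseline average. She compares groups at a time chosen beforehand, around 2 minutes, in at least three independent experiments sized from a pilot. To recognize contraction or lifting, she follows cell outlines and includes vehicle and an inert membrane marker.

**Question 3. What would support local inhibition, and what would remain open?**

The wild-type trace would flatten while both controls rose and bulk activation persisted. GFP alone matters because a dead GAP may be dominant negative. This outcome would establish neither the Rho isoform nor action specifically at adhesions. Resting activity, which the ratio cancels, would need separate evidence such as stress fibers or traction forces.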